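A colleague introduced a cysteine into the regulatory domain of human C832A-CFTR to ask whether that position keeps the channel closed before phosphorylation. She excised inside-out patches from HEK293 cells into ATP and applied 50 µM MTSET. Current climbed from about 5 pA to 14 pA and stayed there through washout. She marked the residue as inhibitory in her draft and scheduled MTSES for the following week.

The draft credits this residue with an increase the background could supply. MTSET roughly doubles or triples C832A current with or without PKA, so her persistent rise does not even establish labeling. Responsive sites climb nearer ten- to twentyfold before PKA.

She should treat the parent identically, calculate leak-subtracted I(after MTSET)/I(ATP alone), and claim a response only if the mutant's ratio is significantly larger. The mutant MTSES experiment should go, because 50 µM strongly and irreversibly inhibits C832A itself. Not every laboratory sees the same behavior, so she should check both reagents on parent patches.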